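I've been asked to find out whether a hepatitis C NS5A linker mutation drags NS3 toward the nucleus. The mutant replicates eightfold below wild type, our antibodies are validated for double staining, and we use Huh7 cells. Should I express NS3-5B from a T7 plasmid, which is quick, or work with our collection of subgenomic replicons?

Antibody cross-reaction is the obvious fear, but the validation covers that.

What bothers me is that the quick route removes a nuisance variable by removing the process I care about. Components can arrange themselves differently once their normal work stops. Without replication, I might see clusters that replicons never form, or miss real ones. Some NS5A mutants do cluster under T7 expression while looking normal in replicons, and plasmid reports on S225A conflict for unknown reasons. Yet comparing replicons only with wild type could make mere weakness look like a positioning defect.

So I'll use replicons and equalize the weakness. I need two domain II mutants that are also down about eightfold, with comparable viral protein at imaging. At 72 hours I'll stain NS3 and NS5A in all of them, including wild-type and polymerase-dead controls, and measure distances to the nuclear outline. If only the linker mutant shifts, low replication alone isn't the explanation. Other groups' findings vary, so I'll check that this holds across independent electroporations.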